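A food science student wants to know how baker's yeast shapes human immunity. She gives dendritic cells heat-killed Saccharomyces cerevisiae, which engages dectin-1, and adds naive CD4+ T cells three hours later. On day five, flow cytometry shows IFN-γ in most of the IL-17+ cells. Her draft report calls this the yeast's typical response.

Question 1. Most people would first repeat this with new donors. Why is that insufficient?

Answer. Repeats keep the same schedule. Dectin-1-driven TGF-β activation takes many hours, so early T cells miss its restraint on IFN-γ.

Question 2. What should she run?

Answer. She should compare 3 h priming, 48 h priming, and 3 h priming with 20 ng/ml active TGF-β1 in co-culture, using matched donors.

Question 3. What would overturn her draft?

Answer. Co-producers becoming a minority of IL-17+ cells under both changes would. This yeast's timing is uncertain, so she should also track active TGF-β with reporter cells.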